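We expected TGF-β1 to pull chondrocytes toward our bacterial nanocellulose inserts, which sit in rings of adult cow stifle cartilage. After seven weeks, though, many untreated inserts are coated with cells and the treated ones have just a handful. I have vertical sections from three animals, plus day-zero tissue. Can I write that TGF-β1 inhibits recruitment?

Those counts alone cannot show that. Cells apparently escape as the articular surface wears away in culture, so TGF-β1 may simply be keeping your cartilage intact.

Score erosion blind beside every insert count, from 0 for smooth to 3 for total surface loss, using day zero as your reference. Report the treatment difference both unadjusted and among similarly eroded rings, if any exist. Smoother treated rings with fewer cells suggest protection without excluding attraction.

Other groups' findings are mixed, so verify that erosion tracks colonization in your own animals.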